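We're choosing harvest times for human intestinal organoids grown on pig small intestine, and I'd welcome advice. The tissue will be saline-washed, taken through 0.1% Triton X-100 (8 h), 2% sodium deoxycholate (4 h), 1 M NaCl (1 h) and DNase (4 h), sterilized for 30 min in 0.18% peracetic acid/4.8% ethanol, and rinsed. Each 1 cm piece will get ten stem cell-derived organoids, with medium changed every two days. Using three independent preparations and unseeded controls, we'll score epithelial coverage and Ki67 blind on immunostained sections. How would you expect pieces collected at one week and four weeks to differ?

The 2% deoxycholate is the strongest extraction step, so I would first ask whether it leaves a surface that epithelium can grow on. It would have to collapse the collagen framework or remove most attachment sites to spoil the comparison, and four hours is unlikely to do either. Deoxycholate and dilute Triton mainly dissolve membranes, while mature, cross-linked collagen and elastin are largely insoluble in both, and in a brief salt wash. Half an hour in dilute peracetic acid is routine for intestinal matrix. You will lose some glycosaminoglycans and growth factors, but the scaffold should remain suitable, and both harvests share the same starting material.

At one week, expect attached organoids that are opening out into separate epithelial patches, with bare matrix between them. Coverage will be low and will vary between sections, since ten organoids occupy little of a 1 cm piece. Ki67 should be frequent and widely distributed within the patches.

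By four weeks, the patches should have spread and partly merged into longer stretches of polarized, more columnar epithelium. Coverage should be clearly higher, although probably incomplete. If these are pluripotent stem cell-derived organoids, their mesenchyme should also have spread beneath the epithelium and into the matrix. Ki67-positive cells should persist, probably as a smaller fraction and more clustered in folds or growing edges. That change is less certain than the gain in coverage, because growth factors in the medium can sustain widespread proliferation. I would not expect a fully mature crypt-villus pattern, and the unseeded pieces should stay free of epithelium and Ki67-positive nuclei.

Keep both harvests, using one week to assess attachment and early growth, and four weeks as the main endpoint for coverage. Score sections at several fixed intervals through each piece, express Ki67 per epithelial nucleus, and treat the three preparations as your replicates.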